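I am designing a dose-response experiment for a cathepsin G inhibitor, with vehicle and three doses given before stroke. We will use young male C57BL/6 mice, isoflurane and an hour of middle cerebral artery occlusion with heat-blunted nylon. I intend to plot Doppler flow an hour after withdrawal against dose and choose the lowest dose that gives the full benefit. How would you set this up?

Give the curve room to rise. Uncoated nylon puts your zero-dose group at around 85% of baseline, squeezing every dose into the narrow range above it. A weak dose and a strong one could look identical.

Lower that starting point with collagen. Dip each heat-blunted 6-0 filament repeatedly into Chronolog collagen suspension at 1 mg/ml and let it dry in air, until it carries about 5 µg by weight. Untreated flow then returns to roughly one third of baseline, and inhibiting cathepsin G beforehand improves it. The price is about twice the infarct volume, which your welfare plan must cover.

Randomize mice across doses, require a fall below 20% of baseline during occlusion, and record for 60 minutes after withdrawal.

Persistent thrombosis is the likely reason coating works, though damage from a rougher tip could also explain it. To call the response antithrombotic, you would have to show cerebral clots in controls and fewer with treatment. Run all four groups with coated filaments, and select your dose by its improvement in reflow.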